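A detector proven on one version of a target may report other versions as absent.

In hybrid fruit flies, a standard antibody finds germ cells by their Vasa protein, but recognises only one parental species' version. Early germ cells may show only the other version, so occupied parts of the ovary look empty.

In mixed rat brain cultures, the stain IB4 lights up round microglia, the brain's immune cells, while branched ones can fade into the background. In both cases, one form is trusted to represent all, and the count falls short.

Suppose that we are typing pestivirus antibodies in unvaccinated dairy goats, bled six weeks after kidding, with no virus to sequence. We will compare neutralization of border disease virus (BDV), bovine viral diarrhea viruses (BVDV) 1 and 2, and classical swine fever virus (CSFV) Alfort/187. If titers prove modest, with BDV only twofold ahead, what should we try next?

Here too, one probe answers for a varied group, whose other members may lack what it detects.

| Case | Probe | Liable to be missed |
|---|---|---|
| Flies | One antibody | The other species' Vasa |
| Brain cultures | IB4 | Branched cells |
| Goats | One genotype 1 CSFV strain | Antibodies to CSFV relatives |

Repeating the panel would preserve any gap, and might tip the call wrongly to BDV. Sheep infected with a CSFV-related ovine pestivirus can neutralize genotype 2 CSFV strongly, yet genotype 1 less well than BDV. For goats this is only a suspicion.

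The microscopists can switch to one broader antibody, but no single strain can represent CSFV, so widen the panel:

- Add two genotype 2 strains, such as Diepholz and Catalonia01, a local BDV and, if obtainable, the ovine virus.
- Titrate everything in parallel to endpoint, and compare each species' highest titer.
- If genotype 2 consistently exceeds BDV and BVDV at least fourfold, suspect a CSFV relative and ask the veterinary authority to exclude CSFV itself.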